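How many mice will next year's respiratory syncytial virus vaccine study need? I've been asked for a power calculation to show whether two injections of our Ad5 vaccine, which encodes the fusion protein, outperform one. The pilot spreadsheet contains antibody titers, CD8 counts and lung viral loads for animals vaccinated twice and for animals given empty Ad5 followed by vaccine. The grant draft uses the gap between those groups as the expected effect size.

Powering on that gap could leave us short of mice. Previous Ad5 exposure generally blunts or eliminates mouse antibody and CD8 responses to an Ad5-encoded antigen, making one dose look artificially poor. I can't apply a standard discount, because findings vary between laboratories, and antibodies sometimes increase (with capsid fiber epitopes or, for unknown reasons, Friend virus antigens).

I'll repeat the pilot with a buffer-then-vaccine arm added and size the study on twice-vaccinated minus buffer-first mean logs. To check the distortion here, I'll estimate empty-first minus buffer-first individually for titers, T cells and lung virus.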